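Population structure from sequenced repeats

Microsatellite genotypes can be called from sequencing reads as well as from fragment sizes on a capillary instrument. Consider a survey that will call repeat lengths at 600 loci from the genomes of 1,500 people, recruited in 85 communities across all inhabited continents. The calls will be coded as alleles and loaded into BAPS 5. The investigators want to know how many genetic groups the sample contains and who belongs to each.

The customary procedure is to choose a maximum number of clusters, K, comfortably above expectation and to trust any result beneath it. For large, worldwide human microsatellite data, this procedure fails. BAPS 5 overlooks better-scoring partitions and can return only about half the clusters. The fault lies in a search that depends on its starting partition, so obtaining the alleles by sequencing offers no escape.

Begin by treating each community as an indivisible unit. Cluster these units ten times at K = 30, and retain the partition with the highest log marginal likelihood (logML). Its score is the benchmark.

The benchmark is useful because placing communities in clusters also places all their members in clusters. Provided that the individuals, loci and model are identical, the two levels of analysis are scored on one scale. Under the default uniform prior, an individual search that is allowed enough clusters to reproduce the community solution, yet scores below it, has missed the optimum.

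Next, cluster the individuals, since some may fit better apart from their neighbours. Where the implementation accepts a starting partition, supply the best community solution and leave K at 30. This reaches the same solution as a default search with a very high ceiling.

Where no start can be supplied, raise K into the high hundreds, and be prepared to exceed half the sample size, here 750. The high ceiling probably works by dividing the sample finely enough at the outset to capture small groups. Follow logML as K rises, because the number of clusters grows before the score reaches the benchmark.

Finally, compare the best individual run with the benchmark. If it is still lower, raise K again. If it is equal or higher, report its clusters and memberships as the best partition found, giving both scores.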